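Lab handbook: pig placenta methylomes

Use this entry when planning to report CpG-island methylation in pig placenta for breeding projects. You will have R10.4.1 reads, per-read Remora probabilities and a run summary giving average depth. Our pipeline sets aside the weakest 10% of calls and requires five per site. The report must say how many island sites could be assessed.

1. Count, by genomic context, sites that have five calls before the genome-wide filter but fewer afterwards. In human and mouse, islands lose disproportionately, so average depth understates dropout. This count checks whether pig behaves likewise.
2. List sites that began below five separately, because filtering did not cause their absence.
3. If few targets are lost, proceed and report the number. If many are, run Rockfish and recount, because it retains every call. Stay with Remora when the project needs 5mC and 5hmC separately, since Rockfish cannot distinguish them.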